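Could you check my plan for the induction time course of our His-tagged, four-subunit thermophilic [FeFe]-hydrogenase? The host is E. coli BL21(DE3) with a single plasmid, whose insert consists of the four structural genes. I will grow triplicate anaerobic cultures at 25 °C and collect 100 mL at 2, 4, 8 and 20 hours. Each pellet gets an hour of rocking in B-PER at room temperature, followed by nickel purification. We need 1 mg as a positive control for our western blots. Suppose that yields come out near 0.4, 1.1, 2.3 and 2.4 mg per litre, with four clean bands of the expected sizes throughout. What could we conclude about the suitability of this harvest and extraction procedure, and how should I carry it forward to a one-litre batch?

Does the procedure supply enough protein? At eight hours, 2.3 mg per litre × 1 litre gives 2.3 mg against a requirement of 1 mg. Waiting until 20 hours adds only 2.4 − 2.3 = 0.1 mg, which may be within culture variation.

Could four clean bands conceal something important? They do not establish an active enzyme. E. coli lacks the maturases HydE, HydF and HydG, and the plasmid supplies only structural genes, so I expect protein without a complete H-cluster. Does that matter here? A western control needs the polypeptides and their epitopes, and it will be denatured anyway.

Is an hour in B-PER at room temperature too harsh? Oxygen or detergent could damage metal clusters, but that is equally irrelevant to this use. Proteolysis or subunit loss would matter, yet all four bands remain clean and correctly sized throughout.

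Might extraction leave protein in the pellet? It might, so I would read the plateau as one in recovered yield rather than total expression. However, the yields were measured after extraction and purification, so they already include those losses.

Will the result survive scaling up? Oxygen transfer, a common problem in larger cultures, does not limit anaerobic growth. The batch also needs only 1 ÷ 2.3, or about 43%, of the pilot yield per litre, which leaves a comfortable margin.

The procedure is therefore suitable for your purpose. I would grow the litre under the same conditions, harvest at eight hours, and keep the extraction unchanged, scaling B-PER and nickel resin with pellet mass. I expect roughly 2 mg and am quite confident that you will have the milligram you need for your blots.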